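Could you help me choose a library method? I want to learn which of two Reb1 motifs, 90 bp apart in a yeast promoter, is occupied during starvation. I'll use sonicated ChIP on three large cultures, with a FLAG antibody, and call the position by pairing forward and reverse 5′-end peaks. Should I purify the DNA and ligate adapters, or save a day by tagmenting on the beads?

Think about where your coordinate comes from. You never observe the protein, only the two ends of something attached to it. Any such measurement relies on those ends lying on opposite sides of the attachment. Cut the material again, keep the offcuts, and you have ends that enclose nothing.

Here sonication provides the informative ends, and Tn5 makes the second cuts. It probably holds the pieces together during washing, so DNA without the crosslink gets sequenced. Both strands then appear on both sides of the site. Inserts also skew longer, and you could pick the wrong motif or decide that both are occupied.

Ligate, because on-bead tagmentation gives worse positional resolution in this kind of experiment. Sonicate consistently short, elute, reverse the crosslinks and purify. Then end-repair, A-tail and attach adapters with T4 DNA ligase, keeping short inserts when you remove dimers. Take the midpoint of the forward and reverse modes as the site. Judge your precision from replicate agreement and summit-to-motif distances at strong, isolated sites, and report the pair as unresolved if 90 bp falls within that tolerance.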